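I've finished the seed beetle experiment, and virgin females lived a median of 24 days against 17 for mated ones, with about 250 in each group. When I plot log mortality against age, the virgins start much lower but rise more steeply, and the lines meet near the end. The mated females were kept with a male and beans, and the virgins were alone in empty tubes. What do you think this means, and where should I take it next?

My best bet is that reproduction raises mortality early in life, and that this cost fades once egg laying ends. The steeper virgin slope needn't mean faster aging. Fitted baseline and slope compensate for each other, so unusually few early deaths can both lower a line's start and steepen it. If these are Callosobruchus kept without food or water, both groups are running down fixed reserves, and the virgins may simply exhaust theirs later. Frailer mated females dying early would also flatten that group's line. Be cautious about the meeting point, since it rests on few survivors.

You can't yet attribute the seven days to mating, because the groups also differed in male harassment and access to beans. I'd next cross virgin or once-mated with beans or no beans, housing females singly, and add a group with a male and beans throughout. About 100 per group will do for lifespan, but keep 250 for slopes. Randomize at emergence, weigh them, and record deaths and eggs daily, including eggs dumped on tube walls.

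If life shortens mainly in mated females with beans, egg laying is the likely cost. Shortening without beans or many eggs points to mating itself, and a further drop with a resident male points to harassment or remating. Supplying sugar water would then test the reserves explanation.

First, though, compare Gompertz and logistic fits to your existing data by maximum likelihood, to see whether the slope difference survives allowing for a late plateau. Even if it does, it may be particular to this cohort, so lead with the survival difference and see whether the slopes repeat in your next experiment before inferring a trade-off.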